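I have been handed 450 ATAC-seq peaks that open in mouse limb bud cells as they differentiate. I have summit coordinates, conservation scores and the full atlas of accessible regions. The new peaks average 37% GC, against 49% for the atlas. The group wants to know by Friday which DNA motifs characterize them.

My habit would be to run MEME against the flanking DNA, but that model expects AT-rich words everywhere. A modestly enriched homeodomain site could vanish among all the motifs being tried.

So I will run two otherwise identical searches, one with the flanks as background and one with the whole atlas, and pool the candidates. I need both, since a generic background can lose motifs too.

Anything found only against the atlas might merely reflect composition, so three tests follow, corrected for the number of motifs. I will compare site counts with 10,000 dinucleotide-preserving shuffles. I will compare summit windows with equally long adjacent windows, using a one-sided binomial test at probability 0.5. Finally, I will ask whether sites are more conserved than other peak bases, using a one-sided rank-sum test. Motifs passing everything go first, and I will plot positions before dropping the rest.

The support for this comes from one family's promoters, so I should check that my settings recover established limb motifs.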